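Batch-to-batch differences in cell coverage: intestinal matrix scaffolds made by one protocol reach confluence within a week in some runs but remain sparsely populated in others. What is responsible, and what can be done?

The likeliest culprit is variable carryover of detergent or sterilant, followed by differences in the tissue and cells. Seed good and poor batches together from one suspension, alongside cells on plastic given fresh or 24-hour scaffold-conditioned medium.

1. If conditioned medium harms cells, wash longer at a fixed volume per gram, then soak overnight in medium.
2. If only the poor scaffold fails, suspect its surface. Standardize donor age, gut segment, scraping and seeded face, and prevent accidental drying. Pig jejunal submucosa has smooth and wrinkled regions side by side, and endothelial cells can survive worse on the wrinkled one. If sparse batches look wrinkled, try cutting only from the smooth region. Fibronectin at 10 to 20 µg/mL may rescue attachment.
3. If both batches perform alike, the culture probably varied. Fix passage range, serum lot and seeding density, and use a seeding ring to stop runoff.

From then on, test a few discs from each batch for a week before committing the rest.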